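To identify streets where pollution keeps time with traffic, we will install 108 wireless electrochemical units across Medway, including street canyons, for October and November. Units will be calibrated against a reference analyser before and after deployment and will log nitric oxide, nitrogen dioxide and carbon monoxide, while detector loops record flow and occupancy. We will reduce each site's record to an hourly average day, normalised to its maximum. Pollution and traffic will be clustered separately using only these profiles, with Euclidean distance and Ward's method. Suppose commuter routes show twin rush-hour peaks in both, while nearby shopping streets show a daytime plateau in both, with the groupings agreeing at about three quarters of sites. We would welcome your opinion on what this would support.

Normalising each profile makes the clustering respond to timing and shape, and clustering pollution and traffic separately means that their agreement is not built in. Matching at about three quarters of 108 sites is well above the roughly one half expected by chance for two similarly sized groups.

Wind is unmeasured, so could its daily cycle be producing these shapes? It would have to create twin peaks on commuter routes and a plateau on nearby shopping streets, matching each street's own traffic. Neighbouring streets share much the same weather, sea breezes are weak and infrequent in October and November, and two months of averaging smooths out passing weather systems. Canyons alter how strongly emissions accumulate, but normalising removes much of that difference. Wind may contribute to the mismatched sites, but it is not a credible explanation for the overall agreement.

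The result would support local traffic as the main influence on the daily timing of pollution at most sites that autumn, and would identify the streets where rush-hour or all-day traffic measures are best aimed.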